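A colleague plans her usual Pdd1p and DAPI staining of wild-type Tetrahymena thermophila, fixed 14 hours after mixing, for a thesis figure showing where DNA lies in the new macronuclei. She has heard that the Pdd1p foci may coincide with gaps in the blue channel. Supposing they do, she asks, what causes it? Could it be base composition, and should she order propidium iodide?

She should expect the gaps. At this stage the heterochromatin bodies give little DAPI fluorescence, yet DNA is present: an anti-DNA antibody stains them strongly, and FISH locates the eliminated element Tlr1 within them.

The cause is unsettled. The DNA may be concentrated but bind DAPI poorly. Alternatively, the antibody may exaggerate DNA that has been cut or exposed during elimination. Even if weak binding is responsible, DAPI's preference for AT-rich DNA has not been shown to explain it. She therefore has no grounds to assume that propidium iodide, or Hoechst, would behave either better or worse.

Her figure does not need a mechanism. She should co-stain for Pdd1p and with an anti-DNA antibody, verify that the DNA signal disappears on a DNase-treated slide and on one lacking that antibody, and add Tlr1 FISH as support. The legend should describe how the bodies stain relative to their surroundings, with no claim about concentration. My recommendation is to spend the money on the antibody.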